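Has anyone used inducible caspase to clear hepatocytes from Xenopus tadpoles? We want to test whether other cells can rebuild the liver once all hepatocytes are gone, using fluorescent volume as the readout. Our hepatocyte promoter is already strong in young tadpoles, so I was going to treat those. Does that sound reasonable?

Regrown volume comes from both progenitors and survivors, and a rapidly growing organ probably contains immature cells that express your caspase only after washout. Even brightly labeled zebrafish acinar tissue keeps several percent if treated before proliferation slows, enough to mask progenitor-driven recovery.

Give untreated tadpoles 48-hour EdU pulses at successive stages, and ablate after labeling drops. This is unproven in frog liver, so pilot an earlier start alongside. Two to four days after washout, reporter-positive nuclei, especially EdU-positive ones, should be nearly absent. If dividing survivors are common, try older animals.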